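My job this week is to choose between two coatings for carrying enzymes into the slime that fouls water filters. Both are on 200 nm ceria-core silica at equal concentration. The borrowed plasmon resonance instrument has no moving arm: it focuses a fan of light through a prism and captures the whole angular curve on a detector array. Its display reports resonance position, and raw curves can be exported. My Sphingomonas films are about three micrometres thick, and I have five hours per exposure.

Five hours is my difficulty. A film loosening near the gold can push the resonance position down for about eight, whether particles get through or not. Capturing all angles at once does nothing to change that, so the displayed number could make both coatings look useless.

I should follow how shallow the dip becomes, because scattering by arriving particles can show up while the position is still dropping. I will export the curves, keep detector exposure and intensity reference fixed, and fit around each minimum for its reflectivity R. After R and position settle, I will inject. My score is R(t) minus R at injection, less the same change in an undosed film. The coating with the faster, larger, persistent rise wins, provided the gap exceeds variation among controls and repeats.

Could the waveguide feature help? It may be barely visible and then disappear, so I will not build on it. Experience with this readout is limited, and a rearranging film can raise R too, so I will book confocal time to see where the particles actually sit.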